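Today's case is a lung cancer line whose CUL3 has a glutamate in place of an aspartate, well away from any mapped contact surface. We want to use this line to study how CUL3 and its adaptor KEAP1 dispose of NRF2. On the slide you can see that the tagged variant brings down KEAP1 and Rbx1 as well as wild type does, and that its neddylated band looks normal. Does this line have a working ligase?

Most of you would tick off those three results and say yes. But none of them shows that KEAP1 catches NRF2. Even a mild, distant cullin change can apparently loosen an adaptor's hold on its substrate, so you could predict full activity where there is none.

Start by expressing empty vector, wild type and variant, with matched cullin and KEAP1 levels, at a nonsaturating dose where wild type clearly lowers NRF2. Divide the variant's drop in NRF2 by the wild-type drop. One means normal, and zero means inactive.

Now come the two experiments I most want you to remember. First, briefly block the proteasome to even out NRF2 levels, pull down KEAP1, and compare NRF2 recovered per unit of KEAP1 in all three conditions. Second, deplete CUL3 and KEAP1 separately in this line and several wild-type lines. If a good knockdown raises NRF2 everywhere but here, the pathway was probably already off.

The evidence for this kind of defect is thin, and our variant may be fine. These experiments are how you find out.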